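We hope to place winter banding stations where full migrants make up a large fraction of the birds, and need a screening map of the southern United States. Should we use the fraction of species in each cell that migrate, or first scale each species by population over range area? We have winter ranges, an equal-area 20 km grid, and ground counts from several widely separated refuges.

People often worry that cells change size with latitude, but your grid rules that out.

The real issue is that one option looks closer to your target because it includes abundance, although that abundance was never measured locally. A correction made with unreliable numbers can leave an estimate worse off, particularly when the original bias was small.

Here, migrants with huge continental populations would raise a cell's score even where few spend the winter. That is probably why scaled maps of migrant share can agree so poorly with counts, and it could send your crews to places full of residents.

Take the species fraction. Equal weighting usually tracks the fraction of individuals as well or better. Divide full migrant species by all species in each cell, leaving nomads and altitudinal migrants out of the numerator. Expect the highest shares to be understated. Check R² and slope against effort-corrected refuge counts, and switch only if scaling does better on the same species.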